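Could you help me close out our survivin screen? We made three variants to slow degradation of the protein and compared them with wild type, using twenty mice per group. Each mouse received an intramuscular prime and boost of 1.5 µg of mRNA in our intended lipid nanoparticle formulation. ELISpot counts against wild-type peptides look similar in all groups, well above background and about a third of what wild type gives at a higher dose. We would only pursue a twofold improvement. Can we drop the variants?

You can, provided the confidence intervals exclude that improvement. The data you have are suitable for deciding.

A tie deserves suspicion when it comes from a potent adenoviral vector. There, each transduced cell may make enough antigen to cover for an inferior design even after dilution, so a weaker format is needed before rejecting anything. Your mice received low-dose mRNA, and their responses had clear room to rise. You have therefore already made a sensitive comparison, in the formulation you plan to use, and the ordinary analysis applies.

1. Confirm that the assay controls passed and that the wells were countable. Subtract background and average replicate wells so that each mouse contributes one value.
2. Take log10 of each response and subtract the wild-type mean from each variant's mean. Call this difference d.
3. Calculate simultaneous 95% confidence intervals with Dunnett's procedure, since the three variants share a control. Include experimental day in the model if the mice were run in batches.
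4. Convert each difference to a fold ratio as 10^d, and convert the interval limits in the same way.
5. Drop every variant whose upper limit is below two. A nonsignificant P value alone is insufficient, because noisy data can leave a doubling plausible.
6. If an interval includes both one and two, treat that variant as unresolved and repeat it in the same format. Size the groups with n ≈ 16(s/log10 F)², where s is your standard deviation of log10 responses and F is two. Add mice if several variants need repeating.

If all three upper limits fall below two, continue with wild-type survivin. Record the ratios and intervals, and state that a twofold gain in mouse T cell responses was excluded under these conditions. There is no reason to add another delivery platform before closing this screen.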